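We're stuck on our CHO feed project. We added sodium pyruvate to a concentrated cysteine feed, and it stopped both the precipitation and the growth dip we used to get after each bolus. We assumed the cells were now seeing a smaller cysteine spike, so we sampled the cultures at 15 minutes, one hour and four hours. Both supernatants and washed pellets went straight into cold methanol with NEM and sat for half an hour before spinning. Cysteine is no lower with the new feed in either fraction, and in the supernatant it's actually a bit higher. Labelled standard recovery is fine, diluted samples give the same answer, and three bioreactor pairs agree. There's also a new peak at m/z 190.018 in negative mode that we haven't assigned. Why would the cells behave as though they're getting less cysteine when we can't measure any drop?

The cells probably are seeing less free cysteine, and your workup hides the drop. Pyruvate and cysteine reversibly form 2-methylthiazolidine-2,4-dicarboxylic acid, whose deprotonated ion matches your 190.018 peak. During half an hour with even dilute NEM, free thiol is trapped and the adduct keeps releasing more, so you measure both together.

The adduct acts as a slow-release source and protects cysteine from oxidising to poorly soluble cystine. That would explain the missing precipitate, the better growth and the higher supernatant reading. Standard recovery and dilution checks wouldn't reveal this.

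I'd test it in this order:

- Mix cysteine with excess pyruvate near neutral pH for a few hours, then match retention time and MS/MS to your unknown.
- Treat fresh supernatant with NEM for 30 seconds, 5, 30 and 120 minutes, stopping with acid. Cys–NEM should climb as the adduct falls, mainly with the new feed.
- Quantify the adduct promptly in cold, NEM-free samples, since your current peak probably shows only what survived.
- If release is too fast to resolve, run proton NMR on the feed, which measures both forms without trapping.
- In NEM-free pellet extracts, compare the stable conjugates cysteine forms with triose phosphates (both m/z 192.034, confirmed against standards). Lower levels suggest less free intracellular cysteine, provided triose phosphates and conjugate export are unchanged. These surrogates may miss a brief spike and are unproven in CHO, so check that they track cysteine dose.

If little cysteine proves to be bound, pyruvate may instead be scavenging peroxide from cysteine oxidation. Try the old feed with catalase in shake flasks, and see whether the dip disappears. Either way, keep the new feed.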